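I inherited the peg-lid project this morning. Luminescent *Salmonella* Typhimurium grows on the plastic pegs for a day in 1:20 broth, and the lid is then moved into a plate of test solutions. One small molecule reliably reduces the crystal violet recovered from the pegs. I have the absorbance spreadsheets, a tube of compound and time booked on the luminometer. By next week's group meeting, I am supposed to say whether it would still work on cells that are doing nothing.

A rushed answer could call this compound metabolism-independent when the cells were awake all along. That is the risk if I borrow the 0.02–0.2% sodium azide we use to preserve buffers. Established biofilms can need about 6% (w/v) for 2 hours, and I see no reason to assume pegs will be easier.

The support for that number is slim, and my surface differs, so I will titrate first. I will lower colonized pegs into white plates holding 0.5–10% azide in the same broth, with azide-free wells and sterile pegs for reference, and read light every 15 minutes overnight. I want the lowest dose and shortest soak that reach background and stay there.

A 6% solution takes 0.60 g made up to 10 mL, which could kill someone. I will weigh it in the fume hood, move lids over a tray, and collect the waste separately.

Next I will pretreat fresh pegs and transfer them into compound plus azide, vehicle plus azide, compound only, and vehicle only. The first two need the full dose, because carryover on a peg will not maintain arrest. The other two get a rinse on the way. A spare lid in the luminometer will show whether suppression holds with compound present.

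At 2 and 4 hours I will take a lid, wash off the azide before any acetic acid is used, and stain. After subtracting blanks, percent remaining is 100 × compound absorbance / matched vehicle absorbance.

Azide alone should leave as much film as on untreated pegs. I will also include viable counts and equimolar sodium chloride, 5.4% if I use 6% azide, to check survival and salt stress.

If dispersal stops in azide and comes back without it, I can argue that it needs active cells. If dark pegs still shed, it probably does not. If nothing sheds, I must check viability and retest the compound on unexposed pegs. Whatever happens, I will explain that chemical arrest may differ from natural dormancy.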